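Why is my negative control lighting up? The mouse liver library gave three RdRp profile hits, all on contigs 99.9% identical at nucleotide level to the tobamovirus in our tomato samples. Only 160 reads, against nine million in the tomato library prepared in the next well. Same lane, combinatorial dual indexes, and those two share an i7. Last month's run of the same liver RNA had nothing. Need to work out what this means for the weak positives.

This is most likely index hopping from the tomato library. With a shared i7, one swapped i5 is enough to relabel a read as liver, and 160 out of nine million, about 18 per million, is easily within what hopping produces. Carryover from the next well is the runner-up. Last month's clean run argues against the RNA stock, and the three hits are probably pieces of one contaminating genome.

To separate the two, I'll map every library to the tobamovirus and a few abundant tomato transcripts, then compare counts with the index sheet and plate map. Hopping should follow shared indexes even in distant wells, while carryover should follow proximity. Viral reads in unused index combinations would give me a direct estimate of hopping.

The weak positives need judging virus by virus:

- If one is nearly identical to a virus abundant elsewhere in the lane or prep batch, I'll treat it as suspect, especially with a shared index or adjacent well.
- As a provisional cutoff, I'll require ten times the observed leakage, about 0.02% of the source count, or 1,600 reads for this virus. One control gives only a rough rate, so I'll raise that if the unused combinations look worse. Anything below it is unresolved.
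- If one is clearly distinct in sequence, with no strong source in the lane or batch, this leak doesn't explain it. It can stay, provided the deduplicated reads are spread across the genome.

For any that matter, I'll run RT-PCR on a fresh extraction with a blank, away from the tomato material. Resequencing the existing libraries without the tomato ones would remove hopping but leave carryover, so it also works as a tiebreaker, as long as I use the unpooled stocks.

The strong tomato result stands. Next time I'll use unique dual indexes, clean out free adapters before pooling, and prepare high-titre samples separately.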